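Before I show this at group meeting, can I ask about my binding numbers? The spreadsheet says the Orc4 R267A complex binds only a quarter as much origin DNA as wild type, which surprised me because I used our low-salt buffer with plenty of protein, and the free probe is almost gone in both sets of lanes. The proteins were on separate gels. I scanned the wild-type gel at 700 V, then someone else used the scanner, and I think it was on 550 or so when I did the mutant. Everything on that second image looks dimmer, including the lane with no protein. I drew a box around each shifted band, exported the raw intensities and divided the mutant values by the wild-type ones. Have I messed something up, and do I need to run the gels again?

The fourfold difference is very probably a scanner artefact, and you probably don't need new gels. Signal rises steeply with detector voltage, so raw intensities from the two scans aren't comparable. The dimmer no-protein lane gives it away.

Reanalyse the original files by boxing the shifted and free bands in each lane, subtracting local background, and calculating bound divided by bound plus free. The voltage cancels out, provided no bands are saturated, so check the 700 V scan especially. With free probe almost gone, I'd expect both proteins to come out near fully bound.

That doesn't establish equal affinity, because plenty of protein in low salt can hide a real defect. For group meeting, show the fractions bound and say that both complexes bind under these saturating conditions. To compare affinities later, run twofold dilution series on the same gel, with probe well below the Kd, going low enough that most of it stays free. Include 150 mM KCl with 0.3 mg/ml competitor DNA, with and without ATP, since R267A can lose ATP-stimulated origin binding under stringent conditions. Wild type with ATPγS is the control for whether blocking hydrolysis alone weakens binding.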